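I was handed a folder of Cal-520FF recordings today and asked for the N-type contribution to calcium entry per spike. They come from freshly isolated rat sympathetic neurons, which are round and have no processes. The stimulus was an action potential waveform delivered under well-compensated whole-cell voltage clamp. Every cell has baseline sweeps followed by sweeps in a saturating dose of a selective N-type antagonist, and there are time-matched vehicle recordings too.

Before dividing anything, I should ask whether the channels saw the same voltage in both conditions. In a freely firing cell they might not. Blocking N-type channels in the proximal apical dendrite of a mouse layer-5 neuron deprives BK potassium channels of their trigger, so the spike broadens and calcium actually rises. At that site, ML218 with NNC 55-0396 lowers the spike, so losing a third of the signal doesn't establish much T-type entry. Reports are mixed, and with unclamped cells I would check for myself by imaging local voltage for each drug and retesting with BK already blocked.

But these cells are compact and clamped. The amplifier sets the waveform, and there is no dendrite to escape its control. Losing BK current cannot prolong the command, so I need neither extra experiment.

I'll do my routine checks of access resistance and rundown in vehicle, then calculate 1 − drug/control from each cell's peak ΔF/F. I'll report the mean and its uncertainty as the approximate N-type share for this waveform.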